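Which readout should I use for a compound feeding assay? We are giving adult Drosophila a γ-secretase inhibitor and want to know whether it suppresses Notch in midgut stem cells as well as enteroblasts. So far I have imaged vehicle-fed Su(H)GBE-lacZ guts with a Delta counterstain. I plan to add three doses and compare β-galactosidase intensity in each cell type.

Switch to E(spl)mβ-lacZ before feeding the doses. Your present reporter leaves even untreated stem cells at background, although they have some Notch activity, so an effective inhibitor and a useless one would look identical in those cells. The mβ line generally shows that modest baseline, together with far brighter enteroblasts.

Alongside vehicle and drug groups, include flies lacking the reporter and reporter flies with adult-only Notch RNAi. For the latter, use esg-Gal4 with temperature-sensitive Gal80 and transfer adults from 18°C to 29°C for up to a week. Keep temperature equal throughout, and reporter copy number equal among carriers. RNAi should erase the dim stem cell staining, showing you what real inhibition looks like.

Classify cells by Delta and esg-driven GFP, average the signal within eroded three-dimensional masks, and subtract the corresponding reporter-free median. Check vehicle-fed stem cells away from bright enteroblasts, since losing spillover could mimic inhibition.

Linearity has not been established, so avoid reporting percent inhibition. Also remember that β-galactosidase persists, and staining can lag behind a drug's effect.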